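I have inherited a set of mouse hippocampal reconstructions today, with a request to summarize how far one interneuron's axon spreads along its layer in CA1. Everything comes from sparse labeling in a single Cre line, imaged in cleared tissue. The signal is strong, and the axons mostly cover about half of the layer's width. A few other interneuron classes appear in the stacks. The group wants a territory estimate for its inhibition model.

I could simply report half, but these mice all share a driver. If it limits axon growth, strong signal and agreement between animals would look exactly like this. I know only of thin evidence from flies, so I need to check. I will compare those other classes with their equivalents in different lines, since widespread shortening would implicate ours. I also need this interneuron labeled independently, with the same reporter, and matched by soma and dendrites. That result will set the territory. Until it arrives, I will have the group simulate both half and full coverage.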